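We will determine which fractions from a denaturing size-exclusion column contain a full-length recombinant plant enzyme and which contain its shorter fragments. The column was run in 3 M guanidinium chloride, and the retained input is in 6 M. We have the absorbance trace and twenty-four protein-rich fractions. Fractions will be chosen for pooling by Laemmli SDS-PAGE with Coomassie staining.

Desalting every fraction is probably needless, since bands can resolve even though guanidinium precipitates dodecyl sulfate. The input will be diluted twofold to match the fractions at 3 M, keeping lanes even. Samples will be boiled with a quarter volume of 5× Laemmli buffer and started at 80 V. Once solid has collected in the wells and dye has moved into the stacking gel, we will disconnect the supply, wash out the obstruction, change the salt-laden running buffer, and continue. Supporting evidence is slight, so we will first check a protein standard with and without guanidinium.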